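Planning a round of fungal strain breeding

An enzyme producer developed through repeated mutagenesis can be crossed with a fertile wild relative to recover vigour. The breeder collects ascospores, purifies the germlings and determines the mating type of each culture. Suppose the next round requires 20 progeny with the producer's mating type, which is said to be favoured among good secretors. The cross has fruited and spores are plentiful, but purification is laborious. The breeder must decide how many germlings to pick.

Base the number on the frequency of that mating type among all viable progeny of this particular cross. Doubling the target assumes that both types survive equally well. Mutagenized strains often carry translocations and harmful mutations, which can kill meiotic products and make linked alleles scarce. Random picking cannot recover dead spores.

1. Review both pedigrees. Mutagenesis or a known rearrangement leaves 1:1 unverified, whereas wild parents with matching karyotypes can be budgeted at one half.

2. Obtain the wanted fraction, p, from unselected progeny of the same parents, typing 50–100 if no counts exist. If that is impossible, choose a pessimistic value and freeze spare spores. For Trichoderma reesei RutC30 crossed with a MAT1-1 derivative of CBS999.97, expect only about a quarter to be MAT1-2. That guide rests on one parental pair, and its cause is unproven.

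3. Leave reports about good secretors out of the estimate. A type can be enriched among them and still be a minority, even within that group.

4. For k wanted progeny, expect to type k/p isolates. For about 95% assurance, find the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. Repeat with the lower confidence limit of p for a cautious budget, then divide by the proportion of germlings that become established cultures.

5. Spread about 30 ascospores per water-agar plate and incubate at 30°C for at least 48 hours, conditions suited to T. reesei. Pick every germling on each plate used, so that slow growers are included.

6. Type against fertile testers of both mating types, and compare the observed fraction and its binomial interval with your planning value.

With k = 20 and p = 0.25, you need 80 isolates on average and 108 for assurance. A lower limit of 0.20 raises this to 136, or 170 germlings at 80% establishment. Typing just 40 would supply about ten.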